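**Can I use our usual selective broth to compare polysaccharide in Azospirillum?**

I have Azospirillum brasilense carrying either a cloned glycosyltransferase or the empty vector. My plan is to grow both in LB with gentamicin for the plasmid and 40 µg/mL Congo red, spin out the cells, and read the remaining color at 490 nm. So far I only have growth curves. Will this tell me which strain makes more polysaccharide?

**Best answer**

Change one thing first. Use gentamicin in your overnights, then pellet the cells, resuspend them in antibiotic-free LB, and leave it out of every tube containing dye, controls included. Gentamicin can precipitate Congo red, and dye that spins down as precipitate reads exactly like dye bound to polysaccharide. A gentamicin blank won't reliably fix that, since less soluble dye remains and cells may alter the precipitation. The evidence is qualitative and comes from liquid LB, so check yours by incubating and spinning sterile dye broth with and without gentamicin. Look for a red pellet or lower absorbance.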